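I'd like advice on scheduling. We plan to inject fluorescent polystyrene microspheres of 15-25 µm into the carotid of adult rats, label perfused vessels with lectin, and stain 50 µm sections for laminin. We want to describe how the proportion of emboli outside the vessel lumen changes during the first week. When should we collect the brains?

Gaps of days can hide anything that appears and then fades, much as a final sample in simulated digestion misses an early dip in aqueous drug. For that to spoil your counts, the emboli would have to disappear between collections. Small fibrin clots can do so in rats within 24 hours, which is why they need sampling in the first hours.

Your particles are polystyrene, however, which doesn't degrade and leaves vessels slowly. Use the ordinary schedule of days one, three and seven. Score each sphere as in the lumen, outside it but within laminin, or beyond laminin. Expect most to be intravascular through day three, and about half to be leaving or outside by day seven.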